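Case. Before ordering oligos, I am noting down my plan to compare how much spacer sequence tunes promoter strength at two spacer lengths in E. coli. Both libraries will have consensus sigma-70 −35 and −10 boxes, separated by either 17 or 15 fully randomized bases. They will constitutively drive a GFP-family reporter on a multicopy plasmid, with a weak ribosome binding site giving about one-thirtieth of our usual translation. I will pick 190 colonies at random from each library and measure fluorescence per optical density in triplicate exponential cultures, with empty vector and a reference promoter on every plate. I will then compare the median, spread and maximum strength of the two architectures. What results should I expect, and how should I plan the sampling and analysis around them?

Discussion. Known sigma-70 behaviour suggests that 17-base spacers will give strong promoters, perhaps compressed near a ceiling set by promoter escape. The 15-base library should be weaker and more sensitive to sequence. About one spacer in sixteen, or twelve of 190, will carry the extended −10 TG motif, which could produce a bright tail.

Detection could limit the weaker library, but consensus boxes on a multicopy plasmid should keep many clones measurable, and empty vector defines the floor. Sample size is adequate for medians and spreads, although a maximum is inherently noisier than an upper percentile.

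The harder question is whether random colonies represent random spacers. Reporter toxicity would remove the strongest promoters, and the weak ribosome binding site largely answers that. However, it does nothing to reduce transcription initiation. Very strong promoters can destabilise multicopy plasmids through transcription itself, particularly by reading through into the replication region. These promoters are constitutive, so selection starts at transformation, and no insulation is specified.

That risk survives, and it falls mainly on the 17-base library. Its colonies could be enriched for unusually weak spacers, damaged boxes and single-base deletions from oligo synthesis, while intact strong clones could have altered copy number. The result would be a lowered median, a clipped maximum and a misleading spread, possibly making 15 bases look as good as 17. Triplicates and the reference promoter would reveal none of this, and more colonies would repeat the bias.

Such distortion is plausible enough to design around, though its size depends on the backbone. Both libraries should therefore be built in a low-copy vector with strong terminators flanking the reporter cassette. All 190 picks from each, taken regardless of colony size, should have their promoters sequenced, with only intact clones of the correct length entering the comparison. An excess of defective clones in the 17-base library would signal continuing selection, making its median and maximum probable underestimates and its spread unreliable. Without that excess, the likely outcome is a higher median at 17 bases and a wider fold range at 15.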